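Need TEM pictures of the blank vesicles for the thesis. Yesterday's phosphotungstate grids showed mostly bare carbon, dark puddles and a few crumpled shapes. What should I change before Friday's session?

My first change would be to glow discharge the grids just before use. Bare carbon with dark puddles usually means a hydrophobic film, so the vesicles fail to stick and the stain dries in beads. Try 30 seconds at about 15 mA and use them within half an hour. If you have no discharger, a minute on 0.01% poly-L-lysine followed by water rinses is a reasonable substitute.

Put 5 µL of sample on the carbon side for two minutes and blot from the edge. Touch the grid to one drop of stain, blot, then leave it on a second drop for 30 seconds. Use freshly filtered 1 to 2% phosphotungstate at pH 7. Wick away all but a thin sheen and air dry fully, without letting the grid dry between earlier steps.

If the stain now spreads evenly but vesicles are scarce, concentration is the next suspect. Prepare grids at roughly 0.2, 1 and 5 mg/mL total lipid or surfactant. Crystals or thick patches instead suggest salt or sugar, so add two quick washes before staining, using ammonium acetate at about your buffer's osmolarity.

The crumpled shapes may well be your vesicles, since drying collapses them and cup shapes are normal. A DLS run showing the usual size would be reassuring. For better preservation, try 2% ammonium molybdate at pH 7, or 1 to 2% uranyl acetate if your facility allows it. Wash away phosphate before uranyl, or it will precipitate.

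Make the three concentrations with two stains by Thursday, plus a buffer-only grid, since stain artefacts can look convincingly like vesicles. Ask for ten minutes of screening beforehand if possible. Should everything still collapse, cryo-TEM is the fallback, although flattened vesicles are usually fine for a thesis alongside DLS sizes.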